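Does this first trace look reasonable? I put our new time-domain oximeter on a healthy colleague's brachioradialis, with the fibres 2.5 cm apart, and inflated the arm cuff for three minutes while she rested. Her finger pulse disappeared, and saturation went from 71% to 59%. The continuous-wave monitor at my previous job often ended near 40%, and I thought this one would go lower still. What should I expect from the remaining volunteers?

Best answer: Expect more of the same. With that setup, roughly 4 points per minute is typical, and 71 − 4 × 3 gives your 59%. The missing pulse supports complete occlusion.

Desaturation speed is strongly tied to the device. A clinical continuous-wave monitor can drop two to three times as fast, and sensing deeper does not ensure a steeper trace. That does not establish which is right. Reference data are sparse, so fit the first minute in several volunteers and plan from those slopes, rather than from your old monitor or calculated oxygen consumption.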